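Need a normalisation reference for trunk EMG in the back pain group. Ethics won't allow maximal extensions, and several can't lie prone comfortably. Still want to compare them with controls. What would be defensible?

I'd normalise to a standardised submaximal contraction, performed upright and identically in both groups. This is well established in back pain research, where pain and apprehension make maximal efforts unreliable anyway. Don't use maxima for the controls alone.

1. For the extensors, have participants stand or perch with the pelvis supported and pull back against a chest strap attached to a load cell. Give visual feedback of a target moment, perhaps 30 to 40 Nm, piloted for comfort and checked against your ethics approval. Use the same target for everyone, or scale it to body size.
2. Record three five-second holds with a minute's rest, and average the RMS of the middle three seconds. Check that it sits well above resting noise, and remove ECG contamination, which matters at low effort.
3. If you record the abdominals, repeat with gentle resisted flexion and rotation.
4. Standardise lumbar posture, since slumping changes extensor activity, and note pain during each hold.

Without a load cell, have them stand holding 2 to 5 kg at a fixed distance in front of the chest. A supported hip hinge of about 30 degrees with a straight back gives a stronger signal if tolerated.

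The main limitation is that patients may guard during the reference too, which inflates the denominator and can hide or even reverse a group difference. Report results as a percentage of the reference contraction, and compare the groups' raw reference amplitudes, allowing for skinfold thickness at the electrodes. If you can, record three load levels, so you can check whether the EMG to moment slope differs between groups.

I'd also prespecify an outcome that needs no reference, such as onset timing, or the flexion relaxation ratio if they can bend comfortably. These are your fallback if the reference contractions differ. Normalising to the task's own peak or mean is fine for comparing patterns, but removes the overall amplitude difference.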